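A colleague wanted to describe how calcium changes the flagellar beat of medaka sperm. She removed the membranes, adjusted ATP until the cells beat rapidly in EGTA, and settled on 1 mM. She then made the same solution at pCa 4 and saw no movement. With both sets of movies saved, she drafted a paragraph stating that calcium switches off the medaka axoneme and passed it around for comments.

That conclusion is premature, because ATP was chosen without calcium present. In zebrafish, increasing ATP accelerates beating but reactivates fewer sperm, and 150–200 µM can abolish movement at pCa 4 while EGTA controls still move. Medaka may differ, since many species tolerate millimolar ATP.

She should check 50, 100, 150 and 200 µM alongside her original concentration, in both solutions, with 50 µM ADP to limit frequency variation. After scoring the fraction beating separately from speed, she should repeat her comparison at whichever level sustains the most steadily beating cells in calcium.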